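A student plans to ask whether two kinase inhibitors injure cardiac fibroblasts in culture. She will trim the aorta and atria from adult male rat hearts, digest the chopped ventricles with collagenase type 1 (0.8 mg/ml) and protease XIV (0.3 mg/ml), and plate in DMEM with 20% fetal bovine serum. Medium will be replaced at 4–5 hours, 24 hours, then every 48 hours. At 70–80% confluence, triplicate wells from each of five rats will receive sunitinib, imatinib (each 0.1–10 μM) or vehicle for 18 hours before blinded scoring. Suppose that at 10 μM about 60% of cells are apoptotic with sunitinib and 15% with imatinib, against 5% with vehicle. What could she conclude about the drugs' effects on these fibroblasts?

The obvious reading is that both drugs kill these fibroblasts at 10 μM, with sunitinib much the more toxic. It raises apoptosis by about 55 percentage points over vehicle, against 10 for imatinib.

Ventricles also contain endothelial and smooth muscle cells, so could those be the ones dying? They would have to make up more than half the culture to explain the sunitinib result. Even the imatinib result would need a tenth of the cells to be contaminants, nearly all dying while the fibroblasts were spared. Neither is likely. Removing the aorta discards a major source of smooth muscle, the early medium change selects for rapidly attaching fibroblasts, and fibroblasts outgrow endothelial cells in serum-rich DMEM. The small remainder would shift the percentages only slightly.

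The straightforward reading holds. With the pattern consistent across the five rats, which are her independent replicates, she can conclude that 18 hours at 10 μM causes extensive apoptosis in cultured adult rat cardiac fibroblasts with sunitinib, and a modest increase with imatinib.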